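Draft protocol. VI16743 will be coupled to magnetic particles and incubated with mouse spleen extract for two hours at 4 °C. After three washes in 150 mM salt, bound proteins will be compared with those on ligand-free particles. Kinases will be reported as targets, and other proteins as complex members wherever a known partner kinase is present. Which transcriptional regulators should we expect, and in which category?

Comments. The reporting rule decides how a protein was captured from the family it belongs to. A ligand responds only to the shape and chemistry of a pocket, and unrelated proteins can offer suitable ones. Such a rule therefore undercounts targets, most convincingly when a familiar partner turns up too.

You are likely to recover Cdk9, so Brd4 would be filed as its companion, although it probably binds the ligand through its own bromodomains. Brd2 and Brd3 might be filed nowhere.

Expect all three. VI16743 is among several structurally different kinase inhibitors whose beads enrich this trio. For spleen extract on magnetic particles, that remains a prediction, and the route of capture needs checking. I would amend the protocol as follows.

1. Check Brd2 and Brd3 in both input and eluate. They lack the Cdk9-recruiting tail of Brd4, so their enrichment favors bromodomain binding.
2. If the three rise together, report them as putative direct binders, with indirect capture not excluded. Neither recovered Cdk9 nor the lack of an obvious acetyl-lysine mimic should demote them.
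3. Run separate dose series of free VI16743, a BET inhibitor and a selective CDK9 inhibitor.
4. Firm up the direct assignment if the BET inhibitor removes them and displacing Cdk9 does not. Call Brd4 a complex member if its curve follows the kinase's.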